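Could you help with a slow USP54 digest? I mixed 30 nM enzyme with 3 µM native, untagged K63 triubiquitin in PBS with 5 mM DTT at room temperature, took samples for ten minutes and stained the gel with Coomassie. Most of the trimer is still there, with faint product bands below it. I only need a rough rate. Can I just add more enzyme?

Your bands arise as USP54 splits each trimer into a dimer and a monomer, which take up stain after the reaction has ended. Faint products therefore mean that few chains were cut.

Adding enzyme is misleading when the chains carry FlAsH, because that dye impairs USP54 and the extra protein covers up the loss. Your chains are native and untagged, and the enzyme never meets a dye, so go ahead.

Raise USP54 to about 300 nM, keep the substrate and buffer as they are, and collect samples between 1 and 60 minutes. Include a zero-time lane, and sample sooner if much of the trimer has already gone by the first point. Quantify that band, divide by its starting intensity and fit the values to exp(−k_obs·t). Quote the result as an apparent rate, together with the concentrations used.

Diubiquitin should build up, since USP54 cuts it more slowly. This gel cannot tell you which bond went first, but a rough rate does not require that, so there is nothing to rebuild.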